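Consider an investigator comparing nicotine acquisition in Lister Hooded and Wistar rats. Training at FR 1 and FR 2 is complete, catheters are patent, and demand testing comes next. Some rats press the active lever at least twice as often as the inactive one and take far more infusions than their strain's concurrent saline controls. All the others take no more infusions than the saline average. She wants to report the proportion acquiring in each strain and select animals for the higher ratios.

Infusion counts arise from both drug reinforcement and background pressing driven by activity or cues. Intake is therefore judged against same-strain saline controls over matching three-session windows. The threshold is their upper 95% confidence limit, mean + t × SD/√n, with n controls and n − 1 degrees of freedom.

Classification at FR 2 can mislead when some rats exceed this threshold while pressing both levers indiscriminately. Limited evidence suggests that such animals may develop a preference as ratios increase. They should continue and be counted as late acquirers if they do, since discarding them can enlarge an apparent strain difference.

Here, however, every unsuccessful rat is at or below the saline average. None combines substantial intake with poor discrimination, so reassessment during escalation would add little.

The investigator should proceed in the ordinary way. She advances the rats meeting both criteria, records the remainder as non-acquirers, and reports each strain's proportions after FR 1 and FR 2, comparing them with Fisher's exact test. A table of the criteria each animal failed lets readers confirm that this was sufficient.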